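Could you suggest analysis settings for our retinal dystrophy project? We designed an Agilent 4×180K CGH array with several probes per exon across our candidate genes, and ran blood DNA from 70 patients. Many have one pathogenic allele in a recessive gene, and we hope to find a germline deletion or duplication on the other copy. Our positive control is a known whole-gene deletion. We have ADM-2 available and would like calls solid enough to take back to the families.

Let the caller be generous, and judge its output by how far individual probes move. Your missing alleles may cover only two to five probes. Because ADM-2 rewards length, broad weak artifacts can outrank them, and threshold 8 may cost half your real variants while barely improving precision.

1. Check derivative log ratio spread. Aim for 0.2 or below, and rerun arrays at 0.3 or above.
2. Use threshold 6, enabling centralization and GC correction and disabling Fuzzy Zero. Retain intervals of two probes upward whose absolute mean log2 ratio exceeds 0.3.
3. Most importantly, demand that a third or more of the probes hit −0.8 for deletions or +0.5 for duplications. Three-probe intervals need two. Skip these amplitude filters if you suspect mosaicism.
4. Have two people examine all plots, especially the gene carrying each patient's known allele, even where nothing was called.
5. Verify by qPCR before telling families.

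Your whole-gene control will probably pass any setting. These cutoffs rest on limited evidence, so add known single-exon variants and see whether they survive.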